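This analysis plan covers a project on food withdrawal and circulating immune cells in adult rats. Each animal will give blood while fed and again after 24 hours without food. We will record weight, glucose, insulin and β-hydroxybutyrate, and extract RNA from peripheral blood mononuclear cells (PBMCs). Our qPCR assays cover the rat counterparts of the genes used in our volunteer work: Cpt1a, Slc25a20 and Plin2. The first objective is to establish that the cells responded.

We will add Srebf1, Insig1 and Scd1 and fix the acceptance criteria only after a rat pilot. The existing assays measure PPARα targets, which rise in fasting human PBMCs but cannot be assumed to do so in another species. In mice fasted for 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls. The mouse response is confirmed by decreases in the three added genes, which reflect SREBP-1 pathway repression as insulin drops. That evidence is limited, varies between laboratories and does not cover rats, so all six genes remain candidates.

The pilot will proceed as follows.

1. We will draw both samples two hours after lights-on, about a week apart, and confirm overnight feeding before the baseline.
2. We will verify fasting through lower weight, glucose and insulin, with higher β-hydroxybutyrate.
3. We will check that fed expression leaves room to detect a decrease.
4. We will subtract mean reference Ct from target Ct to obtain ΔCt, then calculate fold change as 2^(−ΔΔCt), where ΔΔCt is fasted minus fed ΔCt.

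Genes that respond consistently will form the final panel. No rat will be excluded solely because its PPARα targets fail to rise.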